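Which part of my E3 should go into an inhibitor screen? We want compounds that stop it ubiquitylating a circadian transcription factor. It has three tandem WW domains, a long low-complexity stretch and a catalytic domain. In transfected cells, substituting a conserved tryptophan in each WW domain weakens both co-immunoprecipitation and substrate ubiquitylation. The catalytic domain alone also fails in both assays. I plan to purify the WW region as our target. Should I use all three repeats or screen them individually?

Before buying either screen, find out whether the enzyme works without those repeats. If it does, compounds that occupy them may leave ubiquitylation untouched.

Your two results seem to confirm each other, but each has another explanation. Mutated repeats can interfere with the protein around them, and your catalytic fragment has also lost the low-complexity stretch, which might bind the substrate.

Excise only the three WW folds, at their predicted edges, leaving that stretch intact. Repeat the binding assay and the tagged-ubiquitin pulldown with wild type, vector and catalytically dead controls, matching expression.

Should this version bind and modify the transcription factor, believe it over the tryptophan mutant. Map the remaining binding site, or screen for inhibition of the full-length enzyme. Even good binding by purified WW repeats would not show that the enzyme depends on them.

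Should it fail, shift the junctions and confirm that it still ubiquitylates itself. Consistent failure of otherwise healthy constructs would support your target. It is unclear how often point mutants mislead, but cloning costs far less than screening.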